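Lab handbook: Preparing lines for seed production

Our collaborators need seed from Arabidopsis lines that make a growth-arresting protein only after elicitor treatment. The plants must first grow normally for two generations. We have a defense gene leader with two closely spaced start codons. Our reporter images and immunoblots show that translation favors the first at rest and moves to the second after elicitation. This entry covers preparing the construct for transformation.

Strengthen the first start and add a spacer, along with a frameshift.

1. Keep the whole leader, since fragments may not switch.
2. Give the first start a strong Kozak context and add 15 nucleotides between the starts. Either alone can let resting ribosomes reach the payload, jeopardizing seed production. Induction can survive both.
3. Begin the payload at the second start, and make the gap indivisible by three so the first cannot produce it.
4. Immunoblot mock-treated and elicited plants before bulking seed, because this design rests on one leader.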